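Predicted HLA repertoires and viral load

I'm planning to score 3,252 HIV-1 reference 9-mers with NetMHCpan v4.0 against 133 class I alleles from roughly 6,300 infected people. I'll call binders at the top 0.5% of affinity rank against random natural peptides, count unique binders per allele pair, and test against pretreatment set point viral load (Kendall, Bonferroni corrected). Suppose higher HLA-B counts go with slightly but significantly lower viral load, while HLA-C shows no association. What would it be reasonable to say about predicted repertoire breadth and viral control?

It would be reasonable to say that people whose HLA-B alleles are predicted to bind more HIV-1 peptides have slightly lower set point viral loads, with no detectable equivalent at HLA-C. This is consistent with broader HLA-B presentation contributing modestly to viral control, although it remains an association with predicted binding.

The interpretation makes biological sense. Presenting more peptides gives CD8 T cells more potential targets and makes complete escape harder. HLA-B has the strongest established class I influence on HIV control, whereas HLA-C is expressed at lower levels on the cell surface. With roughly 6,300 people you can detect very weak correlations, so report Kendall's tau alongside the corrected p value. That sample size also makes it unlikely that you missed a sizeable association with HLA-C counts, though HLA-C could matter in ways this measure doesn't capture.

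Since the 0.5% cutoff defines every count, could it have produced the pattern? That would be a serious concern if you tried several cutoffs and kept the best, or used a fixed nanomolar threshold that favoured alleles with generally higher predicted affinities. Yours is a conventional strong-binder threshold, chosen in advance, calibrated for each allele against background peptides and applied without reference to viral load. It should select very roughly 16 of your 3,252 peptides per allele, with pair totals varying according to how well the motifs fit HIV and how much they overlap. Borderline peptides will be misclassified, but this is more likely to blur a relationship than to create one. A different cutoff would change the counts and somewhat change tau, with no particular reason to expect a reversal.

You could write: "Greater predicted breadth of HIV-1 peptide binding by HLA-B was weakly associated with lower set point viral load, whereas no association was detected for HLA-C."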